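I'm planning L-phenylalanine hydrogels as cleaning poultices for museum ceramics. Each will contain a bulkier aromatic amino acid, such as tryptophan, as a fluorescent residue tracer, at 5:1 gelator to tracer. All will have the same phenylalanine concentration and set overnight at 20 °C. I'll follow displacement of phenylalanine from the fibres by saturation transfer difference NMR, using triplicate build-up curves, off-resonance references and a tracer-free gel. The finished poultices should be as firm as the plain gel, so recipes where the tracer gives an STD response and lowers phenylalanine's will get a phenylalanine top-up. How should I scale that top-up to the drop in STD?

Scaling a top-up requires the STD drop to track lost fibre, so consider where the phenylalanine sits. Its solubility at 20 °C is roughly 165 mM. If your gels contain about 300 mM, around 135 mM forms crystalline fibres, which are invisible to solution NMR. STD reports on dissolved molecules that visit those fibres and return within seconds, which chiefly means exchange at the surface. Guessing at fibre widths of 0.1–1 µm and a molecular layer of 0.5 nm, that surface holds only 0.2–2% of the solid, or at most about 3 mM.

Your tracer, at about 60 mM in this example, is ample to compete for those sites. Occupying half of them could roughly halve phenylalanine's STD while displacing less than 1% of the total phenylalanine. A proportional top-up would then be far too large. Changes in fibre width or exchange rate could also lower the signal without any loss of solid. Your build-up curves, references and triplicates deal with relaxation bias, artefacts and noise, but cannot separate these explanations.

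Nor would a top-up simply reverse the competition. Dissolved phenylalanine is held near saturation, so the extra mostly becomes more fibre, leaving the ratio of the dissolved competitors almost unchanged. The tracer might still soften the gel by disturbing fibre growth or junctions, where a little material matters greatly, but it might equally leave firmness intact. The same STD drop could accompany either outcome.

There is therefore no sound conversion from STD drop to top-up, and using one risks stiffening good recipes while missing weak ones. Set the top-up by firmness instead. Compare each recipe with the plain gel after the same overnight set at 20 °C, using rheometry or a consistent indentation test. For those that are softer, make a short phenylalanine concentration series and choose the level that matches, holding the tracer concentration fixed because tryptophan would already be near its solubility limit.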